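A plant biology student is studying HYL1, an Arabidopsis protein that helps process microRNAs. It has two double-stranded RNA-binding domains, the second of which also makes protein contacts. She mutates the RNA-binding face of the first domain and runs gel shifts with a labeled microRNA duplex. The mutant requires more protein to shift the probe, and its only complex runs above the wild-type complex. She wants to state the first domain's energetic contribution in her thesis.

Question 1. Does the single band show that one mutant protein binds each duplex?

No. An oligomer can also run as one band. When binding domains also mediate self-association, disabling one can produce a larger assembly despite weaker binding. This does not happen in every such protein, and charge or shape could explain the slow band, so she must test HYL1 itself.

Question 2. Which experiment is most informative?

She should size both proteins' RNA complexes by gel filtration, using at least three protein concentrations across each binding transition and finding HYL1 by immunoblot. Mass that climbs with concentration suggests multimerization. A fixed peak suggests a defined species, though possibly a dimer. She also needs RNA-only and protein-only runs, followed by light scattering if the composition is uncertain.

Question 3. What can her thesis claim?

With equal stoichiometries, she can report RT ln[Kd(mutant)/Kd(wild type)] as the contribution. With unequal ones, that number mixes lost RNA contacts with altered assembly. She should then present apparent Kd values and sizes together, and compare them with isolated domains shown to be monomeric.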